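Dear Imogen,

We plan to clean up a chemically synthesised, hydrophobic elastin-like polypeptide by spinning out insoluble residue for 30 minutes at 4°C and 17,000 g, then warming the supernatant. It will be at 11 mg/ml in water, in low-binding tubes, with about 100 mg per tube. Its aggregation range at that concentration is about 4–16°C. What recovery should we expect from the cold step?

Dear Paolo,

Sticking to plastic is the usual fear with hydrophobic peptides, but tube walls can hardly dent 100 mg.

More relevant is that your separation takes place where a gradual change of state begins. There, a substance needn't be wholly dissolved or wholly precipitated. Small aggregates can hide in a transparent solution, and longer centrifugation probably collects more of them.

I would thus expect most of your polypeptide to stay up, with a sizeable minority joining the residue. Budgeting for full recovery would leave you short. A comparable recombinant protein retains roughly 65% after half an hour and 80% after a couple of minutes, but treat those as placeholders for synthetic material.

Time is the thing to adjust. Compare aliquots spun for 2, 10 and 30 minutes, assay the polypeptide in pellet and supernatant, and calculate the pellet's share of the total. It should be smallest at 2 minutes, which I'd use if the residue clears. Do this before considering urea as a solubiliser, because 4 M can stop such a polymer precipitating even at 50°C.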